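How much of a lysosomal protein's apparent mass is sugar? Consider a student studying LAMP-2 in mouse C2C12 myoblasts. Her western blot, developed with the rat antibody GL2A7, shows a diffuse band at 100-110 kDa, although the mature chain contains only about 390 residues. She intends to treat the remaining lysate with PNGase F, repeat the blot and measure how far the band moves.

Begin by obtaining an antibody shown to recognize mouse LAMP-2 without its N-glycans. Antibodies to the sugar-free cytoplasmic tail are good candidates, provided they match the expressed isoform. Simply repeating the GL2A7 blot is likely to produce an empty treated lane. The reason is unsettled: binding may require a glycan, or may suffer when the enzyme converts glycosylated asparagine to aspartate.

Next, calculate where to look. Here, 390 × 0.11 kDa gives about 43 kDa, and surviving O-glycans may add a little. Prepare two tubes that undergo identical denaturation and incubation, omitting enzyme from one. Blot both with the new antibody, and verify digestion by detecting shifted LAMP-1 with C54H11. The difference between the LAMP-2 bands estimates the apparent mass contributed by N-glycans.

Reports on GL2A7 are few and not unanimous, so test it on the same pair. If it detects only the mock while the new antibody detects both, the protein survived and recognition failed. If the mock disappears too, investigate sample handling and proteases.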